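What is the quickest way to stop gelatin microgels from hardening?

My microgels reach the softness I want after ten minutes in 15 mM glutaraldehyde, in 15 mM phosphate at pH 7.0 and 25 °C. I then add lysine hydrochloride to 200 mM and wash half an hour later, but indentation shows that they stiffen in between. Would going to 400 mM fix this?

Compare early reaction speeds at 20, 50, 100, 150 and 200 mM before going higher. The hydrochloride carries salt that can slow quenching, so about 50 mM may beat your present dose, though that optimum is tentative. Follow blank-corrected 437 nm absorbance in gel-free mixtures at pH 7.0 every five minutes. Include 50 mM plus 150 mM NaCl to see whether salt causes a lag. Divide all readings by the 24-hour plateau the high doses share, and choose the half-hour leader. Since color is only a proxy, confirm that your washed microgels stop stiffening.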